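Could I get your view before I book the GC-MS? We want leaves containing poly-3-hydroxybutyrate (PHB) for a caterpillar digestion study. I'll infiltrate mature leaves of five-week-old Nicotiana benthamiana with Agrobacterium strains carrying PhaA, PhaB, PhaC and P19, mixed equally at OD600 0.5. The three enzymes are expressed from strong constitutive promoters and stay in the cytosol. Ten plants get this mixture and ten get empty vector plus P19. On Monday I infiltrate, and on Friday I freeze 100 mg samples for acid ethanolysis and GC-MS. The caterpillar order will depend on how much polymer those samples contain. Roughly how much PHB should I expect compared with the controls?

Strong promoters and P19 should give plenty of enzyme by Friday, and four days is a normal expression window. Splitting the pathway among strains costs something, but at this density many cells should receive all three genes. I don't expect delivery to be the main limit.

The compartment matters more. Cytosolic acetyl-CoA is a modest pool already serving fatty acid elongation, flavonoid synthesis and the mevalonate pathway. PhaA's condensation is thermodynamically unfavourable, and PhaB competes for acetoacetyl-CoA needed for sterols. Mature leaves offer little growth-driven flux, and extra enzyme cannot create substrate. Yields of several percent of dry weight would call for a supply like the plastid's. Your caterpillar order rests on the polymer in those frozen samples, and that depends on how long synthesis has run as well as how fast. How much of the four days is productive? Gene transfer and enzyme build-up take the first day or two, leaving a weak flux very little time to add up. A normal window for expression may be a poor one for product.

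I can't calculate when the signal would clear background. It took experimental measurement of cytosolic PHB to show that days 3 to 5 can give nothing, while re-infiltrated leaves kept for nearly two weeks can give quantifiable polymer. That schedule has limited support and may not be the best one. A few leaves taken along the way would show when yours begin accumulating.

I'd expect Friday's samples to look like the controls, with little or no detectable PHB even from working constructs. Infiltrate the same patches again on day 5, controls included, and move the harvest to day 13. The yield may still be small, so order caterpillars only after measuring it.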